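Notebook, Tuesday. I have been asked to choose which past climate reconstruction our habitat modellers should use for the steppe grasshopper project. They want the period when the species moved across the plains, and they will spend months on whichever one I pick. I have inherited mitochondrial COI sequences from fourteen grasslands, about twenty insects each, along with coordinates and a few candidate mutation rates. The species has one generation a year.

These sequences differ because mutations accumulate after lineages split. An expansion concentrates splits in time, leaving a hump in the histogram of pairwise differences. Two expansions can leave two humps, with chance deciding which dominates each grassland. Arlequin's spatial expansion model could then pass while τ tracks just one, and I could hand over the wrong climate period.

So I'll first draw each grassland's fitted curve over its histogram. Then I'll pool grasslands with no major barrier between them and check that the pooled humps also appear locally, since structure alone can make humps.

If one nonzero hump fits throughout, τ will do. If two recur, an average might select a period when nothing happened. I'd simulate one and two expansions in SPLATCHE, modified if necessary, and compare my curves against 1,000 replicates of each.

Each supported hump's age is its mode divided by 2μL, with μ the yearly rate per base and L the sequence length. Any pair of periods stays provisional until haplotype maps and nuclear markers address secondary contact and old subdivision.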